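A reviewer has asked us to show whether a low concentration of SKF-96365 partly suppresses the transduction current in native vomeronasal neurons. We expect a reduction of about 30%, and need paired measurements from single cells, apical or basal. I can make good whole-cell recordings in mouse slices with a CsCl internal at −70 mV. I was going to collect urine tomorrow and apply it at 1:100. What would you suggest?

Use 10 nM 17β-estradiol 3,17-disulfate (E1050) as your stimulus, and screen apical neurons until you find responders. They are much rarer than urine responders, but can deliver roughly 500 pA at −70 mV, so your expected reduction would be about 150 pA. Diluted urine yields a few picoamperes, leaving a difference of about 1 pA that noise would obscure. Few recordings underpin the larger figure, so first check size and stability with repeated pulses in vehicle. Then add the drug, compute 1 − I(drug)/I(control) for each cell, and show recovery after washing.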